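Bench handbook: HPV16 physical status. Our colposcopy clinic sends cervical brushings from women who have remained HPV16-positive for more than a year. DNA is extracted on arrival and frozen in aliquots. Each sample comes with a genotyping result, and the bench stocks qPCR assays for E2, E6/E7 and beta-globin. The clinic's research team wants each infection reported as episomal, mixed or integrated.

Measure the whole region from E1 through L1 against E6/E7. Integration usually preserves E6/E7, but the circle can open in many places, and a PCR target loses signal only if a break or deletion interrupts it. Expect E2 alone to miss roughly a quarter of integrations.

1. Accept only well-preserved DNA containing one genotype. Long targets fail in fixed or degraded material, and the procedure is not validated for coinfections.
2. Design five HPV16-specific hydrolysis probe assays with 1–2 kb products covering E1, E2, E4/E5, L2 and L1. Leave as little space between these tiles as possible. This step matters most, because every gap is a blind spot. Several short E1/E2 targets would still miss breaks between them and in the late genes.
3. Use an E6/E7 reference of similar length, so that fragmentation does not imitate integration.
4. Run each assay separately with its own standard curve. Lengthen extension and verify efficiency, since these products are unusually long for qPCR.
5. Calculate R = lowest tile count ÷ E6/E7 count. An average would let four intact tiles hide a broken one.
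6. Provisionally report R above 0.9 as presumed episomal, 0.1–0.9 as mixed and below 0.1 as integrated. Repeatedly measure intact controls handled like samples, and lower the upper cutoff if they fall beneath it, or noise will produce mixed calls.
7. Calculate copies per cell as 2 × E6/E7 ÷ beta-globin. Flag negatives above roughly 40 copies per cell, because abundant episomes mask integrants.
8. Sequence junctions in a subset to check that breakpoints match the depleted tiles. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another restriction enzyme before rejecting a call.

State on the report that full-length tandem integrants can look episomal, deleted episomes can look integrated, and a negative result does not exclude precancer.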